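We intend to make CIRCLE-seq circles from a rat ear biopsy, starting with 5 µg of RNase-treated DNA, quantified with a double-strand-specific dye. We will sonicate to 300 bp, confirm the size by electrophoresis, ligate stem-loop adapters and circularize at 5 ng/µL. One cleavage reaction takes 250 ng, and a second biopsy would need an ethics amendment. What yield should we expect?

RNA inflating your starting mass would be many people's first thought, but the RNase and selective dye take care of that. What concerns me is that you check the intermediate for one property while the next step selects for another. Material can pass such a check and still be mostly unusable.

You check length, whereas survival requires two ligatable ends. If one end in ten ligates, one fragment in a hundred remains. Sonication possibly damages ends, though this is unproven. Expect about 50 ng at its nominal 1% recovery, and perhaps only a few nanograms, which would make the biopsy look far too small.

That yield can change greatly with the fragmentation method, so try enzymatic digestion before filing the amendment. Put the DNA in EDTA-free buffer, time the digestion to 300 bp on spare DNA extracted identically, and process 3.5–4 µg of that spare as a pilot. Mouse DNA can give 250 ng from this much, on slender evidence. If rat DNA matches it, one biopsy will supply your reaction.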